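Some NMR peaks stay faint even when a protein is almost saturated with peptide, because the bound form's signal decays unusually fast. The usual relaxation analysis gives free and bound protein one decay rate. It still fits, but only by lowering the bound fraction, so binding looks too weak. Whatever a model wrongly holds fixed, its other estimates pay for.

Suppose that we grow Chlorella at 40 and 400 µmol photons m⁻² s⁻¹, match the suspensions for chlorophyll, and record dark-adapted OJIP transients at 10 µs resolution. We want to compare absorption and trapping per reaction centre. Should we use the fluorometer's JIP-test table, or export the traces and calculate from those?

The table also holds a property fixed across samples that may differ in it, so any such difference will surface under another name. Like the shared decay rate, energy transfer between photosystem II units is imposed, here at zero, and the fluxes take the error. If closed centres pass excitation to open neighbours, the early rise flattens and fluxes read low. Growth light can alter this connectivity enough to reverse a comparison in orchid leaves, which is reason to check in an alga.

Export the traces. Read each at 50, 100 and 300 µs, at 2 ms (FJ) and at its maximum (Fm), and find its curvature C:

VJ = (FJ−F50)/(Fm−F50)
W = (F100−F50)/(FJ−F50)
WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5)
C = (WE−W)/[VJ×W×(1−WE)]

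Curvature probably reflects connectivity, although this is debated. Multiply each trace's fluxes by its own 1 + C, test both corrected and uncorrected values, and report any difference that vanishes or reverses as dependent on the model.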